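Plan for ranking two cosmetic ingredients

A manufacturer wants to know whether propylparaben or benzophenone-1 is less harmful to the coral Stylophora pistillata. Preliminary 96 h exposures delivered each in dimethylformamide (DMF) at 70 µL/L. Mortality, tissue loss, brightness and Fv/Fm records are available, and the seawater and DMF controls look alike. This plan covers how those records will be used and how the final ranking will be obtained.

Matching controls can arise either because a solvent is harmless or because the endpoints miss its effects. Below 100 µL/L, DMF can trigger digestive filament ejection in Montipora digitata without shifting any measure we recorded. That evidence is limited to one clone and may not transfer to Stylophora.

We will therefore treat existing records as provisional. The ranking will use measured dilutions of solvent-free stocks, made by stirring excess ingredient in seawater for 48 h and settling out solids. Wherever DMF remains necessary, we will score ejection microscopically in both controls and flag any solvent-related excess as potential confounding.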